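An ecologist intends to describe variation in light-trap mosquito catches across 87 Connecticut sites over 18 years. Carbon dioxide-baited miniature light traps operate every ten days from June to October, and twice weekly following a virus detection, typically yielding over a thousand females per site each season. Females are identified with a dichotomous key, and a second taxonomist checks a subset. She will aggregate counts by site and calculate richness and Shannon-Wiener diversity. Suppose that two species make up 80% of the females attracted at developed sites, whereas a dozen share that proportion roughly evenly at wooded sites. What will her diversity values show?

Your sites will differ in effort as well as habitat, because virus detections trigger extra trapping, and that won't cancel between sites. More trap nights find more rare species, so raw richness could shift by a few species. However, with over a thousand females per season, a species making up 0.5% of the catch is almost always detected, and those missed contribute very little to Shannon diversity. Extra trapping also weights the virus season more heavily, but it would have to transform the dominance pattern to erase this contrast. Recalculating from the routine collections would show how much it matters.

Trap attraction also varies among species, so it needn't cancel between habitats. Your premise already concerns the females attracted, though, so this only limits the claim to the trappable community.

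Your Shannon values should be clearly lower at developed sites. As a rough illustration using natural logarithms, if the two dominants are equally common and the remaining 20% is spread over ten to twenty species in each habitat, you get about 1.5 to 1.7 at developed sites and 2.9 to 3.1 at wooded ones. That gap reflects evenness. Richness could be similar in both, since the 80% shares don't determine it, and is best compared after rarefaction.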